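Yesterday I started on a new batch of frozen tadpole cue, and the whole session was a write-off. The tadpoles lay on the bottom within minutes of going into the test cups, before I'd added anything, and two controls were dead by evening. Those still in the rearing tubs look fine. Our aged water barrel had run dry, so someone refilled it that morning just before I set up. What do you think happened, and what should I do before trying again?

My best bet is chlorine or chloramine in the freshly refilled barrel. The tadpoles went down before any cue was added, controls died, and those in the rearing tubs are fine, which all points to the cup water. The new cue can't have caused this, though it remains untested.

Ask what the barrel was filled with, and test both it and the tap for total chlorine, since a free chlorine test misses chloramine. The barrel may have lost some since yesterday, so a clean reading now doesn't clear it. Free chlorine dissipates with a few days of aeration, but chloramine persists, so use an aquarium conditioner that treats chloramine and binds ammonia, at the label dose. Aerate for a day or two and confirm that total chlorine is undetectable. Keep this water out of the rearing tubs meanwhile.

Temperature shock is the next possibility, as water straight from the mains can be much colder than the tubs. It can also be supersaturated with gas. Standing with aeration fixes both, but check that it is within about 1 °C of the tubs and similar in pH. Less likely is contamination from the hose or from detergent, so ask whether anything was cleaned, and if in doubt, rinse and refill using a drinking water hose.

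Before the next session, put a few tadpoles in cups of treated barrel water and a few in cups of rearing water. Watch for an hour, removing any that look distressed, and check again the next morning. If only the barrel group struggles, the water is still at fault, and you can fall back on another lab's proven supply or bottled spring water. If both do, look at the cups and handling.

Once they swim normally, pilot the new cue against a water blank. If it was made or diluted with the suspect water, remake it. Discard yesterday's data, and move the survivors to safe water and leave them out of further trials.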